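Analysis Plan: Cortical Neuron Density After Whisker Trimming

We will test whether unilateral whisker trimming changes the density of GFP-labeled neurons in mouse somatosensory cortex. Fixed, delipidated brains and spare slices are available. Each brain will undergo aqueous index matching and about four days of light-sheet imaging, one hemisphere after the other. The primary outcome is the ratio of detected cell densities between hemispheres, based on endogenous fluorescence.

Standard practice relies on a GFP-compatible medium and low power, but fluorescence still declines at room temperature, which could create an apparent deficit in the second hemisphere. We will therefore include 1% (w/w) EDTP (Quadrol, not EDTA) in the matching solution, mounting gel and bath to increase brightness and slow fading. As multiday support is mainly descriptive, we will first compare neighboring slices with and without EDTP, dividing final by post-equilibration intensity after background subtraction. Exposure will remain low, and each run will end by repeating its first tile to assess residual loss.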